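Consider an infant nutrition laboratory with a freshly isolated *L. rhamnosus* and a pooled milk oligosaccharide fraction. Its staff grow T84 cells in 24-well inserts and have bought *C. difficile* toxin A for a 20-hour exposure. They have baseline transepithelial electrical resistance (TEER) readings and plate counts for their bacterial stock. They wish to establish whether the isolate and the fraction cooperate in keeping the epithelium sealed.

The answer depends heavily on how few bacteria are added. Cooperation can be greatest around 10⁵ cfu/mL and absent beyond 10⁷, perhaps partly because large inocula grow dense without help from oligosaccharides. Neither convenient check reveals the right dose: overloaded monolayers can retain their resistance until challenged, and protected ones can sit near pH 5.

The laboratory should compare tenfold inocula from 10³ to 10⁸ cfu/mL, with and without a sugar concentration that alone protects by under 10%. Bacteria are washed free of protective MRS broth and placed on the cells two hours before toxin, dosed to leave roughly 20% of starting TEER.

With R as final divided by initial TEER, percent protection equals 100 × (R_test − R_toxin)/(R_reference − R_toxin). All three receive toxin, and the reference contains 20% MRS. The preferred inoculum gives the largest surplus over the summed individual effects.

Because the expected optimum derives from a single strain and cell line, the peak needs independent confirmation, with a wider range if it falls at either extreme.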